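When we call a marker specific, we mean that nothing else carried it in the places we looked. Look somewhere new, and other cells may answer to the same name.

Take the fly embryo. The protein Eagle classically marks four neural stem cells in each half-segment. But the thorax has a fifth, sitting just where one of the familiar four sits in the abdomen. Match by Eagle and position, and you pick the wrong cell. A second stain, Msh, separates them.

Or take the mouse abdominal cavity, where CD115 is often read as meaning macrophage. Apparent dendritic cells carry it as well, so the macrophage count swells at their expense. Staining for another protein, RELMα, splits the ambiguous group. Both mistakes come from trusting an incomplete inventory.

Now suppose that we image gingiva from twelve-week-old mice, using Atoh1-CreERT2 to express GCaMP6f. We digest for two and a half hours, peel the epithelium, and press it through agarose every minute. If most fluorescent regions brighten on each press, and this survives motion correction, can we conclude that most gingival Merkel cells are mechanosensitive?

Again one marker, this time characterised in skin, is naming cells elsewhere, and any others that share it will be counted in. Our driver is the Eagle or CD115, and neighbouring epithelial cells are the overlooked population. We risk overstating Merkel responsiveness.

Analogy can't tell you how badly. On limited evidence, this driver can label mostly non-Merkel cells in oral epithelium, and such cells respond to compression even in mice without Merkel cells. Their signals are real, so motion correction leaves them intact. The conclusion doesn't follow.

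Use VGLUT3-Cre instead, and measure the share of labelled cells that stain for keratin 8, our second identifier. Then analyse cells individually, and in gingiva keep only the clustered ones. Nearly all of those are Merkel cells, whereas most of the scattered ones lack keratin 8 and may be immature Merkel cells or another type altogether.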